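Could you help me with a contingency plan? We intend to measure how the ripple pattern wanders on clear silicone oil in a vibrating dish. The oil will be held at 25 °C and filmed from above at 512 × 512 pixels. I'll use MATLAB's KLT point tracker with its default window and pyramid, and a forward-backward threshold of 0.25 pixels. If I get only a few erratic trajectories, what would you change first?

I would start from what the tracker has to hold on to, which is a repeating pattern with no permanent landmarks. When features look alike and deform between frames, a small patch is probably easy to confuse with another nearby. A search that begins on coarse copies of the image extends that confusion over greater distances.

In your dish, each crest has many near twins. A hop between them would be recorded as a burst of speed, and you would conclude that the pattern wanders more violently, and forgets its direction sooner, than it does. Such jumps occur on rippling water even with the default 31-pixel window. For oil, this is a suspicion that needs testing.

So try enlarging the window first, although a deforming surface seems to call for a more local measurement. Borrow the starting values for water: set BlockSize to [129 129], NumPyramidLevels to 1 and MaxBidirectionalError to 8. That last change matters because a quarter-pixel limit can discard most tracks on ripples. Then run one short clip with windows of 31, 65 and 129 pixels, watching the overlaid tracks and counting isolated velocity spikes and survivors. If mismatching is responsible, spikes should become rarer as the window grows. Keep 129 unless a smaller window is just as clean.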